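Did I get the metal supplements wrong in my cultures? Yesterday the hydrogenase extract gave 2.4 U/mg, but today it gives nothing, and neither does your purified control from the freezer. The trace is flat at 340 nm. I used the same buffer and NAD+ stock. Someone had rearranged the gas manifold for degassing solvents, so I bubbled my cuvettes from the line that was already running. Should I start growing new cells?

No, don't start new cells yet. My best bet is that you bubbled the cuvettes with nitrogen or argon instead of hydrogen. A line set up for degassing solvents normally carries inert gas, and without H2 the enzyme cannot reduce NAD+, so the trace stays flat. A mistake in your metal supplements could not affect the purified control, and yesterday's 2.4 U/mg shows that your cells made active enzyme.

Trace the line back to its cylinder, and check with whoever rearranged the manifold before changing any valves. Then bubble buffer from a confirmed hydrogen line for 5 to 10 minutes in a septum cuvette with a vent needle, vented safely away from ignition sources. Keep hydrogen in the headspace and inject the purified control. If the absorbance at 340 nm climbs, repeat with your extract. Watch for several minutes, since oxidised enzyme can show a lag.

If the control is still flat, check these in order:

- Air may be getting in, or hydrogen escaping, through a loose connection or worn septum. Leak-test the joints, replace the septum and assay immediately after gassing. About 5 µM NADH can help reactivate an oxidised soluble hydrogenase.
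- The spectrophotometer may not be reading properly. Adding 0.1 mM NADH should raise the absorbance by about 0.62 in a 1 cm cuvette. If it doesn't, check the lamp, wavelength and cuvette material.
- The NAD+ may have been left out or, less likely overnight, gone off. Make a fresh mix at 1 mM and try it with a new aliquot of control.

Keep the extract on ice meanwhile, and snap-freeze some aliquots if you can't get hydrogen today. If the control recovers but the extract doesn't, it has probably deteriorated overnight, so lyse a saved pellet if you have one, and only otherwise regrow with the same supplements. Labelling the hydrogen line at the outlet will save the next person the same scare.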